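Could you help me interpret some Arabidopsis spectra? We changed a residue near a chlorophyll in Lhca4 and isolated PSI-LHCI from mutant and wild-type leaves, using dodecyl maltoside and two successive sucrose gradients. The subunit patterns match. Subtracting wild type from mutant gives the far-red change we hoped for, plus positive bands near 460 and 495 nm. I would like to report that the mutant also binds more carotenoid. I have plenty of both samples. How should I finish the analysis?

First find out whether those blue bands survive another gentle gradient. Loosely attached carotenoid can get through two gradients in unequal amounts, and a surplus in your mutant tube would look just like increased binding. One carotenoid per complex can rival the signal from changing one chlorophyll. HPLC now would count both pools together, and desalting is unlikely to separate them.

1. Scan an aliquot of each sample against a matched blank, with absorbance near 0.8 at 680 nm.
2. Mix the rest with an equal volume of sucrose-free buffer in which your complex is stable. One option is 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside. Avoid stronger detergent, which could remove integral pigments.
3. Load fresh 10–30% sucrose gradients made in that buffer. Spin both together in a swinging-bucket rotor, for example at 240,000 × g for 12 hours.
4. Recover the intact PSI-LHCI band from each and rescan under identical conditions.
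5. Correct the baselines and calculate S(λ) = N × A(λ)/Q, with Q the area over 550–750 nm and N the chlorophylls per complex. Use equal N if the mutation only shifts a band.
6. Plot mutant minus wild type from before and after the spin on the same axes.

Base your claim on that overlay. If the blue bands vanish while the far-red change holds, they came from loose pigment. If they weaken, repeat the gradient to see whether they level off. If the far-red change also alters, look for damage or free chlorophyll. Bands that keep their shape and size, and exceed the variation between wild-type preparations, deserve confirmation by pigment analysis of the repurified complexes.

Support for this approach is limited and comes from cyanobacteria, so let your overlays decide how many gradients you need. Report both stages, particularly if weak binding interests you, because repurification could erase a real effect.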